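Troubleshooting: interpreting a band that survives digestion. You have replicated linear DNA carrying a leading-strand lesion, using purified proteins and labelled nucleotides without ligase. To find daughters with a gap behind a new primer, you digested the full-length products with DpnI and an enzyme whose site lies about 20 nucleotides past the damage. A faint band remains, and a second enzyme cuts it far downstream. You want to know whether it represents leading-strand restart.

Stagger three different restriction sites from about 20 to 85 nucleotides past the lesion, and digest with one, two or all three enzymes. Lagging-strand daughters can survive the nearest cut, whereas re-priming gaps can extend beyond all three. Distant cleavage cannot separate them, because both are duplex there. Run a native gel, then a denaturing second dimension, and choose the shortest window that removes Okazaki fragments but keeps stalled and restart strands. Shorter gaps are lost, giving a lower bound. These distances rest on qualitative yeast evidence, so let your gel decide.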